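How can a coating seem heavier than it is? Polymer on carbon nanotubes is often measured as the weight that burns away in oxygen. Polyamine coatings come out too heavy, probably because some of the tube burns with them.

Magnetic particles extracted from bacteria can also seem too plentiful when assayed as iron. Cells that escape breakage are collected with the particles, and probably add their own iron to the apparent harvest, favouring the worse extraction.

Either way, one material gets the credit for several.

**Exercise**

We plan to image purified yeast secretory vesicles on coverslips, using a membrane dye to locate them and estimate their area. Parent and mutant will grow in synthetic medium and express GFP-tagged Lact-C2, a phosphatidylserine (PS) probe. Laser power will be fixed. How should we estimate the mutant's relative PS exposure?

**Solution**

Spot brightness is also an aggregate, liable to overstate any single contributor. Light independent of PS would act like the nanotube carbon or cellular iron, disguising a deep loss as a shallow one. Empty coverslip cannot reveal a background carried by vesicles.

Bulk assays have such a background, unexplained and medium-dependent, at perhaps two-thirds of the parental signal in synthetic medium. Suspect it under the microscope too.

To check, image vesicles from a matched, probe-expressing cho1Δ strain, which cannot synthesise PS. Use one medium, containing 1 mM ethanolamine, for all strains. Average GFP intensity per membrane area, confirm that parent and cho1Δ differ clearly, and calculate (mutant − cho1Δ)/(parent − cho1Δ) for each independent preparation.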